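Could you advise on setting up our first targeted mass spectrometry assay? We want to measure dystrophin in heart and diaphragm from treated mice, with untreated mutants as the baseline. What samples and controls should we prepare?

Alongside treated and untreated mutants, you need wild-type mice matched for background, age and sex, so you can report dystrophin as a percentage of normal in each tissue. About six per group is a reasonable start, plus spare wild-type and mutant tissue for development.

I'd prepare these separately for heart and diaphragm:

- Make a standard curve by mixing pooled wild-type lysate into mutant lysate at 0, 1, 2.5, 5, 10, 25, 50 and 100%, keeping total protein constant.
- Freeze aliquots of low, middle and high mixtures to digest with every batch, aiming for CVs below 20%.
- Include mutant lysate with and without heavy standards to reveal interference or unlabelled contamination, and run solvent blanks after high samples. Trace dystrophin in mdx mice can be real, from revertant fibres.

Order heavy-labelled versions of three to five unique dystrophin peptides, after checking that they are detectable in a wild-type digest. Avoid methionine and awkward cleavage sites. They must be present in your therapeutic product, so avoid skipped exons, and for human microdystrophin choose retained peptides shared with mouse. Avoid the C-terminal region too, since Dp71 persists in standard mdx mice.

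At collection, rinse off blood, trim the diaphragm's central tendon, take a consistent ventricular region and snap freeze. Save a piece for immunostaining, because mass spectrometry cannot tell you how many fibres are positive.

Powder the tissue and extract in about 5% SDS, since mild buffers recover dystrophin poorly. Reduce, alkylate and digest 50 to 100 µg with trypsin using S-Trap or SP3, adding equal heavy peptide to every digest. Run PRM or MRM in randomized order, and monitor a muscle protein such as alpha-actinin, since fibrosis dilutes muscle content.

Run the curve before committing study samples. If sensitivity falls short of your expected restoration, enrich by cutting the appropriate region from an SDS gel or by peptide immunocapture.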